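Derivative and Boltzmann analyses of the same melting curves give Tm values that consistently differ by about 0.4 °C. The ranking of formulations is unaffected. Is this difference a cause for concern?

No. A consistent offset of 0.4 °C with an unchanged ranking is normal, and your formulation conclusions stand.

The two methods measure slightly different things. The derivative method finds the steepest point of the curve, while the Boltzmann fit finds the midpoint of a symmetric sigmoid. Real transitions are usually a little asymmetric because of sloping baselines, irreversible unfolding or aggregation, so the values often differ by a few tenths of a degree. Smoothing and the choice of fitting window also contribute. Since your offset is consistent, it cancels when you compare formulations.

I would use the derivative Tm for a formulation screen, because it assumes no curve shape and makes shoulders or second transitions easy to spot. Boltzmann fitting is the better choice for noisy or sparsely sampled curves with a single transition, provided you exclude any decline after the fluorescence maximum. If you already have historical data from one method, keep using that one.

Hold the analysis settings and heating rate constant, state the method, and report each result as a shift from a reference formulation on the same plate, ideally with three or four replicates. Treat formulations that differ by no more than the replicate scatter as tied, and separate those by aggregation or storage stability. Just avoid mixing methods within a comparison, such as substituting a derivative value where a Boltzmann fit failed, since the offset could then pass for a small formulation effect.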